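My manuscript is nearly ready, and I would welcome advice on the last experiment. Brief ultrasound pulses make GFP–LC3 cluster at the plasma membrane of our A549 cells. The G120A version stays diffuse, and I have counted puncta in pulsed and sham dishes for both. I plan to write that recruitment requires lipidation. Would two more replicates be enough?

Replicates cannot settle this, because your cells contain endogenous lipidated LC3 that may outcompete G120A. Put the effort into ATG5-knockout A549 cells, confirmed to lack LC3-II after chloroquine. Express each reporter separately in knockout and parental cells, then calculate pulsed minus sham puncta per cell for each combination. If both reporters gain membrane puncta in knockouts, lipidation is dispensable despite your diffuse mutant. If only normal GFP–LC3 in parental cells responds, your claim is supported. Meanwhile, write only that G120A was not recruited in cells containing lipidated LC3.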